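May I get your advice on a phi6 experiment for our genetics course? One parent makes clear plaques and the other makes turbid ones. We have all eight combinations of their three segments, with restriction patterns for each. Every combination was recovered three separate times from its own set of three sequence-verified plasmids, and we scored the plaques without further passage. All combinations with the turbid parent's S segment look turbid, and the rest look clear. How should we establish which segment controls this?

Analyse it as an ordinary three-factor experiment, with the origins of S, M and L as the factors.

Photograph plaques on matched lawns at the same age, and measure their opacity relative to the surrounding lawn. Average within each recovery, which gives three independent values per genotype. Compare the four pairs that differ only in S, and report the differences with confidence intervals. A factorial analysis of variance will show whether M or L modifies the effect.

I would ask for more if these phages had come from a coinfection followed by limiting dilution. Such cultures can retain both parental copies of a segment behind an apparently clean digest, and they can carry unrecognised mutations. Your recoveries each began with three verified plasmids, so the alternative copy was never there to be carried along. A chance mutation is also no plausible explanation for a trait that follows S through every separate recovery.

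Extra rounds of purification are unnecessary here. If the measurements match your visual scores, conclude that S controls the turbidity difference.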